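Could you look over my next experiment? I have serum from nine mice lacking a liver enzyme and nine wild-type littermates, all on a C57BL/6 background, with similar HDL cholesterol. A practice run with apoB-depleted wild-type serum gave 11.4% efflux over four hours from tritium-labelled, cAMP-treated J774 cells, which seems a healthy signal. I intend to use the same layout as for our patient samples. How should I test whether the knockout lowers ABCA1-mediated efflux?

Plan around an ABCA1 signal of about 1 percentage point out of your 11.4%, with 0-2 points being plausible. Experience with patient samples can lead you to expect several times more. With mouse serum, most of the label leaves by other routes, so even abolishing the ABCA1 component might only bring your total down to around 10.4%. Your layout needs to isolate that small part.

1. Deplete the sera with 0.4 volumes of 20% PEG 8000, and dilute the supernatants to 2.8%, which corresponds to 2% serum.
2. Give half your labelled wells 0.3 mM cpt-cAMP for 16-18 hours and leave the others untreated. Put every serum on both sets for four hours, using at least three wells each.
3. Include serum-free medium and lipid-free apoA-I in both sets. If cAMP raises efflux to apoA-I severalfold, induction worked, however little the serum wells respond.
4. Convert each well to 100 × medium counts / (medium + cell counts), and remove the blank for its own condition.
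5. For each mouse, take the treated mean minus the untreated mean. This is your proxy for ABCA1. Keep any negative results, since discarding them pushes the average upward.
6. Calculate its standard error as sqrt(s1²/n1 + s2²/n2), from the two standard deviations and well counts. Triplicates with standard deviations of 0.5 give about 0.4 points, approaching half your likely signal.
7. Try a few sera first, and use their variation to decide whether you need more wells or more than nine mice per group. The genotype effect could be under a point.
8. Compare genotypes using one difference per mouse, and show both totals beside it. Matching totals would not establish matching ABCA1 components.

The 0-2 range has a narrow evidence base, so let your own paired wells replace it once you have them.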